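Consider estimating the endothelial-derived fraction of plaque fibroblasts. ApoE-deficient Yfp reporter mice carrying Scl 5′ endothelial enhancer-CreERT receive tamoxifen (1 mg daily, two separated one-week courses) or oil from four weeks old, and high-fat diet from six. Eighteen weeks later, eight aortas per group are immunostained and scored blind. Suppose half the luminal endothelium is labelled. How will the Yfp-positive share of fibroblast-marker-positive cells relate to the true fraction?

Your reporter can only reveal descendants of cells that recombined during tamoxifen exposure. With half the endothelium labelled, the other half can produce fibroblast-like cells that enter your denominator but never appear as Yfp-positive.

An error in the opposite direction would arise if blood-forming cells were labelled, since Scl is also a haematopoietic gene and plaques are full of leukocytes. However, the 5′ enhancer driver is largely endothelial when induced after birth, and by four weeks the embryonic emergence of blood stem cells from endothelium is long over. To offset a twofold undercount, labelled leukocytes would have to keep arriving months later, stain for your fibroblast marker and be about as numerous as the correctly labelled descendants. That is unlikely, and a CD45 co-stain would readily confirm it. Your oil group covers tamoxifen-independent recombination.

The correction also assumes that luminal labelling represents the cells that actually convert. Because you label before substantial plaque forms and the mark is inherited, there is little reason to expect a strong bias, although patchiness will add scatter between plaques.

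You should expect the Yfp-positive share to underestimate the true endothelial-derived fraction by roughly twofold. Subtract any oil-group background, then divide each mouse's share by its own endothelial labelling efficiency, so that an observed 15%, for example, suggests about 30%. Report the raw share as a conservative figure and the corrected one as an approximation that assumes labelled and unlabelled endothelium behave alike.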